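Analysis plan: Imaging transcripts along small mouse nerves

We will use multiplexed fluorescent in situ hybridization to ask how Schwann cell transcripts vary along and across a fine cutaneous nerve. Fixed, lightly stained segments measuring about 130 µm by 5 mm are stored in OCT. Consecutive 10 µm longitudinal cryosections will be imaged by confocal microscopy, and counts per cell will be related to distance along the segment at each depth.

Standard practice aligns the molded block with the blade, but this wrongly assumes that the nerve lies parallel to the block face. For diameter d, length L, inclination θ and thickness t, approximately (d − L tan θ)/t sections contain both ends. Our possible 13 become about four at 1°, and distance within an image becomes confounded with depth.

Each nerve will instead be remounted on an OCT platform previously cut flat in the cryostat. With the head angle locked and chuck rotation marked, we will remove the old medium in the cold, lay the nerve wholly against the platform, and freeze it under chilled OCT without melting the support. We will then retract, restore the marked position, equilibrate, and collect from the earliest tissue. A short profile advancing through successive images will be treated as residual inclination.

The geometry carries over from threadlike worms, but RNA preservation in nerve is unverified. We will first compare control-probe signal in remounted and undisturbed spare segments.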